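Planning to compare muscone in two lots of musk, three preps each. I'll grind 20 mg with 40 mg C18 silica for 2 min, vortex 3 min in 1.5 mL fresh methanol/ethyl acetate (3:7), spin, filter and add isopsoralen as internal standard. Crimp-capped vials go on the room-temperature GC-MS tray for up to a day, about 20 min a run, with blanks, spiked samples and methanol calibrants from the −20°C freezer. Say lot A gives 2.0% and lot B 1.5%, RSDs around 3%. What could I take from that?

Consider what the muscone goes through. It spends a few minutes on C18, dissolves readily in the ethyl acetate-rich solvent, and then sits in a sealed vial. As a saturated, high-boiling macrocyclic ketone, it has little to react with in neutral solvent at room temperature. Losing a quarter of it within a day, as your gap would require, is implausible.

The solvent is more volatile, but little escapes a crimped vial, and any that does concentrates muscone and isopsoralen together, leaving their ratio unchanged. Isopsoralen can react in strong light, but should change little on a shaded tray. Your six extracts also need only about two hours of injections, so their waits need hardly differ.

Calibrants pipetted straight from the freezer would be roughly 5% more concentrated by volume, so let them warm while capped. Even that error would shift both lots equally.

You can take the difference as real: lot A contains about a third more muscone than lot B. The gap is 0.5 percentage points, with a rough 95% interval of 0.4 to 0.6. With clean blanks and good spike recoveries, report 2.0% and 1.5% for the material as sampled. Muscone content alone won't establish authenticity or overall quality.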